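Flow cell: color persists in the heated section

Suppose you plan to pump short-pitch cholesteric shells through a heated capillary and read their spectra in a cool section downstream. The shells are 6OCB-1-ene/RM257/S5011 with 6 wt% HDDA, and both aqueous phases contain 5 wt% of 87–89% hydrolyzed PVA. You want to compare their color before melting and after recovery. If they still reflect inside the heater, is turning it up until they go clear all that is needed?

The cool section would return isotropic shells to the cholesteric phase in partially hydrolyzed PVA. In 5 wt% of that grade, these shells survive heating but burst within seconds of cooling back, so a hotter capillary would deliver debris to the detector. With 98% or 99+% hydrolyzed PVA they stay intact. Their color returns with an irregular texture, and few or no focal conic domains form near clearing. Before raising the temperature, remake the shells with 5 wt% of at least 98% hydrolyzed PVA, dissolved in hot water, in both core and carrier.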